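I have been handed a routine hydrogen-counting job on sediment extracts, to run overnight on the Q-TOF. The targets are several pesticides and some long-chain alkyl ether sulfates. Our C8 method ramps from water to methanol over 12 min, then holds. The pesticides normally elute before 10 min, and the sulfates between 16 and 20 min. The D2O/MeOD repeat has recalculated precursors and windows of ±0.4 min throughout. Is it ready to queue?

I notice that one tolerance is serving two different regimes, one with changing composition and one without. Good agreement between solvents in the first says little about the second, since a steep ramp probably covers up their differences. With the mechanism unknown, I can't calculate a correction.

The pesticides are on the ramp, so their windows are a reasonable start. The sulfates are on the plateau. If they move, I will collect baseline and might blame their disappearance on weak negative-ion signals.

What I do know is that surfactants with a polar head and long apolar tail can come out of the methanol hold up to about 10 min sooner in D2O/MeOD, crowding into sharper peaks near the end of the ramp. That comes from one type of C18 column, and I can't assume the same direction or size on our C8.

So I won't queue it yet. I will open acquisition and matching for every late target from 10 min to past 20 min, using an inclusion list. Then I will run ether sulfate standards in both eluents, looking first at 12 to 15 min, and let their measured positions set the final hold windows.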